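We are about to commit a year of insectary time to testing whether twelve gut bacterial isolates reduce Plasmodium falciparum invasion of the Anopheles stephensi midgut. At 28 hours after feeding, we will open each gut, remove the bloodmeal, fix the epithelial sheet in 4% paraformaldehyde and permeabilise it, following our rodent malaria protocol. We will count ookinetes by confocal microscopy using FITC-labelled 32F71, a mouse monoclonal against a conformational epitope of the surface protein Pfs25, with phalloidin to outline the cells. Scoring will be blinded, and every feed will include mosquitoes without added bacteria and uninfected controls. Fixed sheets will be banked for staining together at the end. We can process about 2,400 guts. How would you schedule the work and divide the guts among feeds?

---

Let's start with what could waste the whole year. Infection intensity varies greatly between gametocyte cultures, but putting every isolate and the controls into each feed handles that. Timing could transfer badly from a rodent parasite, although from what I know of falciparum, 28 hours falls within the invasion period. Mouse antibody background is hardly a concern with a direct conjugate in mosquito tissue, and you have uninfected guts anyway.

The fixation is harder to dismiss. Your protocol worked with an antibody whose rodent parasite target remained recognisable after paraformaldehyde. Now you need a different, conformational epitope to survive crosslinking, permeabilisation and up to a year of storage. Many such epitopes tolerate fixation, and I don't know whether this one does, but nothing you have described establishes it. Binding to live parasites wouldn't settle it either.

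Would the controls warn you? Uninfected guts would be properly dark and phalloidin could look excellent. Infected guts without added bacteria would reveal the loss, but only when you stained them, after all the mosquitoes had been used. Partial loss might even pass for weak infections. So the banking turns an easily fixed staining problem into a possible lost year.

I'd spend about 120 guts first on a well-infected feed. Compare sheets stained before fixation with sheets put through your exact protocol, and treat bloodmeal ookinetes both ways too, since these give you accessible parasites known to be present. Live staining may miss parasites inside the epithelium, so it is a reference and not automatically a replacement. If fixation kills the signal, change fixative or antibody before screening.

Once that passes, run twelve independent feeds of 190 guts, each with twelve per isolate, 36 without added bacteria and ten uninfected. That gives 144 per isolate, compared within feeds, and uses your remaining 2,280. I'm confident in that structure, though power will depend on infection intensity. Give up the end-of-year staining, and stain and read each feed within days, before the next one begins.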